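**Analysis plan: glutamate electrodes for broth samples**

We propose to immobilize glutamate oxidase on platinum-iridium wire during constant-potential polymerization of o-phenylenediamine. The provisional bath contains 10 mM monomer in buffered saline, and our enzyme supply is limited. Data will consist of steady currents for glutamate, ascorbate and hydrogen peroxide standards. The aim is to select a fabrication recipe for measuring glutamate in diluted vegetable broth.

The main comparison will be between monomer concentrations. For glucose oxidase entrapped on this wire from buffered saline at 5 mg/mL and calibrated in buffer, 10 mM monomer gives about 50-fold lower sensitivity than 300 mM. Ascorbate blocking exceeds 99% either way, so a barrier test misses the loss. Results differ between labs, and carryover to glutamate oxidase is not established. We will therefore test the direction ourselves.

1. We will make several electrodes with 300 mM monomer and several with 10 mM. Enzyme lot and concentration, buffer and exposed wire length will be fixed. Both groups will use deposition conditions that work for glucose oxidase, namely 15 minutes at +0.7 V versus saturated calomel.

2. We will calibrate each electrode in buffer, subtract its baseline and fit the linear part of its glutamate response. That slope is the first outcome.

3. We will divide each electrode's current in 1 mM ascorbate by its current in 1 mM glutamate. This ratio is the second outcome, and lower is better. Percentage blocking alone will never qualify a recipe.

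4. We will plot both outcomes for every electrode and judge the group differences against the scatter within groups.

5. If one group responds weakly, we will divide each glutamate slope by the same electrode's peroxide slope. A lower quotient in the weak group will point to the enzyme layer, and a similar quotient to peroxide detection.

6. If we need to save material, we will try reducing enzyme first. With glucose oxidase at 300 mM monomer, going from 5 to 1 mg/mL preserves sensitivity and selectivity at the cost of about a quarter of the maximum current. For our enzyme, any reduction must be checked by repeating steps 2 and 3.

We will adopt 300 mM for the broth work if it is clearly better on the two outcomes. Otherwise, we will retain 10 mM.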